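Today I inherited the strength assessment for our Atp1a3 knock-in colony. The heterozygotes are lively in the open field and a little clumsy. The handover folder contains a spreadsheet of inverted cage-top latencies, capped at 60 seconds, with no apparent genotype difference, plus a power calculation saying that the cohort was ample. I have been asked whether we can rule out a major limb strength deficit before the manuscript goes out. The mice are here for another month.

The spreadsheet tells me how long they stayed up, but I need to know how they did it. With so many bars available, an impaired mouse can stop moving, use its hind paws as hooks and coil its tail around a wire. Even mice that race around on the floor may do this. The power calculation concerns latency, so it cannot put a useful bound on weakness.

First I will repeat the test on camera with feet and tails visible, scoring latency, time moving, hooking and wrapping. If the first few mutants hold on differently from their littermates, or most animals last the minute, I need a harder task. I will build it now so that it is ready.

That means a 3 mm metal rod, too thin to walk on, running about 90 cm between two posts and roughly 60 cm above padding. Each mouse gets three trials. I let it grasp the rod, release it and time the fall, ending at 60 seconds. My sheet needs columns for hind paws raised, travel and post reached. Getting to a post must count as success, or my quickest escapers will look like my weakest mice. I expect healthy animals to pull up and shuffle along underneath, and impaired ones to hang by their forelimbs.

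I will examine the three trials one at a time, because averaging could blur improvement that only controls show. Welch's test will handle unequal spread, unless successes are common, in which case I will treat them as censored.

This advice derives from just one line, with compensation judged by eye, so I need my own checks. Most controls should manage after practice, and the times should fit the footage. Beam foot slips will give me a cross-check, whereas a good rotarod score would not clear the mutants. Since the rod also needs coordination and trunk control, I cannot attribute failure to muscle force alone.

Meanwhile, the draft will say: "Hang time did not differ. Compensation or the cutoff could conceal weakness, and strength remains unresolved."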